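How much of something is present depends on its rate of loss as well as its supply.

The histone H3.3 usually marks rapid replacement of DNA-packaging proteins. At certain boundaries of silenced fly chromatin, however, it peaks where replacement is slower than nearby, possibly because long-lived packaging there favours this variant.

Conversely, a tagged protein can carry RNA efficiently into plant peroxisomes and yet scarcely appear in the purified organelles. The tag possibly encourages its destruction or export once inside. In both cases, abundance misrepresents traffic.

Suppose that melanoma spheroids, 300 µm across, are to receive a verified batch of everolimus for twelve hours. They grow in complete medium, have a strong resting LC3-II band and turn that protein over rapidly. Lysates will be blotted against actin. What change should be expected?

LC3-II is another resident whose stay can vary. Lipidation supplies it and lysosomes remove it. If its stay shortens, it will understate traffic as the peroxisomal protein does, and a weak band could be mistaken for drug resistance.

A rise cannot be assumed. Active mTOR inhibitor can lower LC3-II and puncta within hours in high-flux renal carcinoma cells, by hastening autophagosome clearance. Spheroids might do likewise, but only a pilot will tell. Compare vehicle, everolimus, chloroquine and both drugs, checking viability and phospho-S6. Establish the direction in three independent runs before defining a response. Chloroquine alone must accumulate LC3-II, and it should prevent any fall that is due to clearance.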